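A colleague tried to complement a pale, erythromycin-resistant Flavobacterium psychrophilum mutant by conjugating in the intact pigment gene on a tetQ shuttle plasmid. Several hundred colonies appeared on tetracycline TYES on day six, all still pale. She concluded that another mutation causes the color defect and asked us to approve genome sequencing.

Sequencing is premature, because these cells may never have received the gene. Tetracycline TYES can let hundreds of ordinary recipients through by days 6–7, even when the donor has no plasmid. She should exchange the tetQ coding sequence for aac(6′)-aph(2″), retaining the expression signals, and repeat on 10 µg/mL gentamicin beside a matched mating with a plasmid-free donor. True transconjugants should emerge in 3–4 days while that control remains empty. Color becomes informative only after she restreaks those colonies and confirms the construct by extraction.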